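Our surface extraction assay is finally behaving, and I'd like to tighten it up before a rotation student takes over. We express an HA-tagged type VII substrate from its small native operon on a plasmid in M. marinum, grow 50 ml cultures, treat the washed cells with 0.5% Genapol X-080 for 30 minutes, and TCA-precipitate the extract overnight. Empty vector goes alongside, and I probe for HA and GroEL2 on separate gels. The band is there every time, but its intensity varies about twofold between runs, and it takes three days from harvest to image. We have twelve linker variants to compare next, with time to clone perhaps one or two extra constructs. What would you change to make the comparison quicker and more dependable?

I'd replace the blot with a split luciferase readout. Put a HiBiT tag on the substrate and measure the Genapol extract directly in a plate, which removes precipitation and transfer, two likely sources of your scatter, and gives numbers on harvest day.

1. Make one construct with HiBiT beside the HA tag, where you know an insertion is tolerated, and check by blot that it behaves like the original. The variants need the tag too, so this pays off if they are still to be built.
2. Make the second an export-negative version of that construct. Unlike empty vector, it shows how much expressed protein is extracted without export. If the operon has its own esx pair, delete both genes, keeping the promoter and the substrate's ribosome-binding site. Otherwise mutate the secretion motif, though this can block release into the medium without reducing the Genapol signal. Neither is guaranteed, so confirm the protein is present in cells but absent from extract and supernatant. If its signal stays high, check the parent in a strain lacking the relevant ESX system before ranking anything.
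3. Grow 5 to 10 ml cultures from matched precultures, harvest at OD600 0.8 to 1.0, and extract equal OD units in 100 to 200 µl. Fix the temperature, mixing and Tween concentration, since Tween strips surface proteins.
4. Spin the extract twice, then read 10 to 20 µl with LgBiT and substrate in a white plate. Run a dilution series once in Genapol buffer to confirm linearity.
5. Read a bead-beaten sample of each culture in matching buffer and report extracted over total signal, so poor expression isn't mistaken for poor export. Normalize to the parent in every run, use three independent cultures, and keep GroEL2 blots for validation and hits.

If the twelve variants already exist with HA, or you have no luminometer, keep the blot but use the small extraction volume and load it directly, without TCA. Detect HA and GroEL2 on one membrane with fluorescent secondaries, or cut it if the sizes allow. That gets you an image by the next day.

Before the handover, freeze single-use aliquots of one good extract, so the student can tell detection problems from culture variation.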